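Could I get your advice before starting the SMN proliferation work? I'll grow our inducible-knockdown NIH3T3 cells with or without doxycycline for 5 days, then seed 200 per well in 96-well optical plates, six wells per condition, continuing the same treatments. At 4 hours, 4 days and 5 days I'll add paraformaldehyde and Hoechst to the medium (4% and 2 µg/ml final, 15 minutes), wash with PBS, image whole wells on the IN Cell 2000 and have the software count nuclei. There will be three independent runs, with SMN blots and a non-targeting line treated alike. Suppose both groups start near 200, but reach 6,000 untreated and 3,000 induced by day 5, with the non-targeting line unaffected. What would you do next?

Let's start with what the counts imply. Going from 200 to 6,000 is about 4.9 doublings, and reaching 3,000 is about 3.9, so we have average doubling times of roughly 24 and 31 hours. Matching counts at 4 hours argue against unequal attachment, and the unaffected non-targeting line argues against doxycycline itself being responsible.

Could the software be distorting that gap as wells fill? A well has about 0.32 cm² of surface, so 6,000 cells is roughly 19,000 per cm², comfortably below confluence for NIH3T3. Some nuclei may touch in colony centres, but merging them would undercount the fuller, untreated wells and shrink the difference. To create a twofold gap, we would have to miss half the induced nuclei or split nearly every untreated one. That is implausible for flat cells with bright Hoechst staining, fixed before washing, and a glance at the segmentation overlays would reveal it.

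So, with the blots confirming knockdown, we can accept that induction halves the day 5 yield, most likely through SMN loss. Next I would restore SMN with an shRNA-resistant construct, such as human SMN if its sequence escapes the hairpin, and repeat the same assay, expecting induced counts to return towards 6,000. That tests whether the effect is on target. Alongside it, we can run an EdU pulse with DNA content and a death marker around days 4 and 5, including floating cells, to learn whether the missing doubling reflects slower cycling, arrest or cell loss.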